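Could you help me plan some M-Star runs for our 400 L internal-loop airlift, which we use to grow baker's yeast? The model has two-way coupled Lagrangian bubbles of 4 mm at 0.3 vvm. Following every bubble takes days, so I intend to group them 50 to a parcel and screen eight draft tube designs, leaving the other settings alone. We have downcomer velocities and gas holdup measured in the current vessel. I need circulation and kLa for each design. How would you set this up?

The natural first move is to keep gas flow and bubble diameter fixed, confirm that kLa hardly shifts, and launch the screen. That check can pass with half the circulation missing.

M-Star multiplies one bubble's force on the liquid by N^n, where N is the parcel size and n is the third-law coupling exponent. The default has been 0.5, so your 50 bubbles would push like seven. Slower liquid retains gas longer, which adds interfacial area and keeps kLa looking right.

1. Look up the exponent in your version and set it to 1. At your scale, this should restore the velocities of individual tracking.
2. Keep N at 50, or lower if affordable. Larger parcels save progressively less time and increasingly underestimate kLa.
3. Run the current design once with N = 1. Compare time-averaged velocity, holdup and kLa separately.
4. Check the parcel run against your measured velocities and holdup, then start the screen.

Watch for an unstable free surface or local gas fractions above one, especially if you later model an industrial vessel, where full coupling can overload single cells.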